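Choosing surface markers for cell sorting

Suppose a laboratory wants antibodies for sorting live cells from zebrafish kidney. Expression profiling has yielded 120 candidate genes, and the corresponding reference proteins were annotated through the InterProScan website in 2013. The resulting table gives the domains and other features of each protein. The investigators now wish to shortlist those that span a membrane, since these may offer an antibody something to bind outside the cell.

Run TMHMM directly on every candidate before discarding any, adding SignalP to distinguish signal peptides. Online InterProScan of that period could return domains yet silently leave out helices when a query was identical to a UniProt entry, apparently for licensing reasons. A single substitution restored them. Because reference proteins often match UniProt, filtering the old table could eliminate the best markers. An empty field remains undetermined until recalculated. This behavior is only informally documented, so check your version by comparing a known UniProt membrane protein with a copy differing at one residue.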